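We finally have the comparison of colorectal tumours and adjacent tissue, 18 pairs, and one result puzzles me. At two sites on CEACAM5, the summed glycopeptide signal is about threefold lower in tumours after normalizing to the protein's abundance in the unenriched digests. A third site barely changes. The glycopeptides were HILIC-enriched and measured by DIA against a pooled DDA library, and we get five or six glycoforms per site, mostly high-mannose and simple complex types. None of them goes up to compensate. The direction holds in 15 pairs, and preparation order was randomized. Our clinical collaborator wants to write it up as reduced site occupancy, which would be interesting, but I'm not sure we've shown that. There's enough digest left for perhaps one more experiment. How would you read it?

You have shown lower signal from the glycoforms you measured, but not reduced occupancy. My best bet is a shift into forms you aren't seeing. Five or six per site is sparse for CEACAM5, which carries many branched, heavily fucosylated glycans.

1. Tumour glycoforms may be missing from the library, so DIA cannot report their increase. First compare each site's DDA identifications with the exported library. If you used FragPipe 22.0's default glyco-N-DIA workflow, glycans without UniMod identifiers are dropped at export, and more runs or a longer glycan list won't restore them. Try a builder that accepts arbitrary modification masses, and confirm that the restored forms get quantified. Also search the DDA again with larger, multiply fucosylated, sialylated and paucimannosidic compositions. In the DIA files, look for each site's Y1 ion (peptide plus HexNAc) in unexpected windows. Small glycoforms may also have been lost during HILIC.

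2. The denominator may mislead. CEACAM5 shares peptides with other CEACAMs, so recalculate using unique, nonglycosylated peptides. The stable third site argues against this, provided its peptide is unique too.

3. Occupancy may really be lower. Search the unenriched runs for the unmodified site peptides. If adjacent tissue is nearly fully occupied, a threefold drop leaves about two thirds of tumour molecules empty at that site, which should be conspicuous if the peptide is detectable.

After those checks, spend the remaining unenriched digest on PNGase F in oxygen-18 water. Formerly occupied sites gain 2.988 Da, empty sites stay unchanged, and earlier deamidation adds 0.984 Da. Heat-inactivate trypsin first, since it incorporates label at the C-terminus, and dry the digest thoroughly. Include a small no-enzyme control for spontaneous deamidation, and confirm that the known glycopeptides disappear.

Measure both forms of all three sites by PRM, alongside three or so unique CEACAM5 peptides. Heavy Asn and Asp standards will correct for response differences, so develop the method on those before touching patient material.

If the unoccupied fraction rises enough to explain the loss, your collaborator is right. If the labelled form holds steady relative to protein, the glycans have changed. If both fall, suspect altered cleavage or another modification. Until then, I would write "reduced abundance of the detected glycoforms at two sites".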